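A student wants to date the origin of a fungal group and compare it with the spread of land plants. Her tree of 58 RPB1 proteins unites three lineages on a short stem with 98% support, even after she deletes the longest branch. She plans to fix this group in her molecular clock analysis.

**Why might she be dating a nonexistent group?**

Slow lineages retain ancestral residues and can cluster strongly when faster relatives attract each other. Deleting one extreme leaves moderately fast branches.

**What should she do first?**

She should rank taxa by unique changes at nearly invariant columns and by attraction of 100 random sequences, added singly under parsimony. She should discard branches drawing at least 5% and rerank, for about four rounds.

**What if her three always rank slowest?**

Divergence alone then predicts the group. This heuristic cannot refute it, but fixing it requires evidence from other genes.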